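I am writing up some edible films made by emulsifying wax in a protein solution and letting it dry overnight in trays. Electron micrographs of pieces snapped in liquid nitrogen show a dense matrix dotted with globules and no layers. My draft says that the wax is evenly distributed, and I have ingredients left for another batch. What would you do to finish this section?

Check both faces before keeping that sentence. Fracture micrographs mainly record relief, so wax-rich surface zones can merge visually with the protein. Globules establish only that some wax stayed inside.

Recast under identical conditions, adding Sudan III to the wax before emulsifying. Examine cross-sections by differential interference contrast microscopy at about 200× beside a wax-free control. Also take electron micrographs of each surface, because wax can accumulate underneath too.

Colored bands plus globules mean partial stratification. Write "dispersed" if color spans the thickness and both surfaces agree. Evidence for hidden layers is limited, so let your sections decide.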